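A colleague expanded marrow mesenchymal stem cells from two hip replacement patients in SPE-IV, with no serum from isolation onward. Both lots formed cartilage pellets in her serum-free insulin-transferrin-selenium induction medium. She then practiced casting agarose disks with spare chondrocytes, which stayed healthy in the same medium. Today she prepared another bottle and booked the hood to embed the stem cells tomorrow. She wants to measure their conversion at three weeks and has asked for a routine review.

The bottle needs one change before she casts: it should contain 5% SPE-IV, as should every feed through day 21. That means 5 mL in each 100 mL of finished medium, with the other ingredients at their usual final concentrations.

Her preliminary work never tested these stem cells in agarose. Marrow cells raised without serum can die there by day 10 in a medium that suits both their pellets and embedded chondrocytes. Her practice disks therefore show only that she can cast gels. Retaining a little expansion medium keeps the stem cells viable and still lets them differentiate. Switching to albumin-containing ITS+ is no assured alternative, because nobody knows which component protects them.

Support for this fix is limited to one group's staining at one dose. She should leave a few disks from each patient unsupplemented and compare them with the supplemented ones by live/dead staining around day 10, without digesting them. At three weeks, she can measure conversion by flow cytometry as the proportion of live released cells containing procollagen IIB.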